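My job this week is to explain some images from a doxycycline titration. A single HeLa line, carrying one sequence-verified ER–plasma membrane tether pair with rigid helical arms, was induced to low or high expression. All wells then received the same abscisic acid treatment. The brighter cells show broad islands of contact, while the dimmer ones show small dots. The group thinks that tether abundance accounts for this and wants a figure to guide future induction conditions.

Most people would begin by plotting contact size against expression, and I think that is right here. More tether is expected to make larger contacts.

I would hesitate if the wells with islands carried longer rigid arms. Added length also turns dots into islands, while hastening their formation, slowing their breakup and leaving more contact after washout. Size alone could not then distinguish reach from abundance. These wells all contain the same verified pair, however, and doxycycline changes only how much of it is made.

So I will estimate expression from background-subtracted fluorescence before abscisic acid addition, checking that acquisition settings were identical. At a fixed time after addition, I will outline contacts in the plasma membrane partner's channel by top-hat filtering and Otsu thresholding, leaving out internal puncta that were already there. I will plot each cell's mean contact size, density and area fraction against its expression, marking independent cultures separately. From that figure, we can pick an expression window that gives clearly resolved contacts and use it in later experiments.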